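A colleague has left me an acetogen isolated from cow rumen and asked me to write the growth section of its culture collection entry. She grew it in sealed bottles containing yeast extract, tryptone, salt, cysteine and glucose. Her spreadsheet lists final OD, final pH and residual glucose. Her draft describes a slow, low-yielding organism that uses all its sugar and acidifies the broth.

That description might belong to the broth. Acetogens need plenty of iron, and nobody added any. Cells lacking a trace metal can consume every bit of glucose while hardly multiplying, which endpoints cannot reveal.

First I need frequent glucose and OD readings, alongside a sugar-free control. Consumption that accelerates and then stops abruptly would support carbon exhaustion. If it stays flat with glucose remaining, I will do the following.

1. I will double yeast extract and tryptone, separately and together. A delayed plateau would suggest that they carry the scarce nutrient.
2. Using one preculture, I will add candidates individually, starting with iron and comparing salts at equal metal concentration.
3. If iron helps, I will try 0, 5, 10 and 20 µM, going higher if a plateau persists. If no nutrient helps, I will examine acidity and product inhibition.

The entry should give biomass and duration measured once the rate rises right up to glucose exhaustion. I cannot simply borrow a dose from *Clostridium ljungdahlii*, since this is another organism and sealed bottles may allow more CO₂ refixation.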